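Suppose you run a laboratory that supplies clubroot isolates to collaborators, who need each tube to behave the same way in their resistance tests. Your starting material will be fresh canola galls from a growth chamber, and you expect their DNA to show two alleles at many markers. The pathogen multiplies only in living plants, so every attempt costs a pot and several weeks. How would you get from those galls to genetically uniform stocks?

Most of you will say one spore per plant, but such inoculations can fail most of the time. Instead, pick one intact, spore-filled host cell, wash away loose spores, break it open, and inoculate susceptible seedlings with everything inside. With Alberta strains, about nine in ten attempts establish, and the isolate is usually nearly pure even from a highly mixed gall. For your strains, compare infection and purity against single spores and an equal dose of bulk spores. Begin with cells, and ship only isolates showing one allele at the parent's mixed markers.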